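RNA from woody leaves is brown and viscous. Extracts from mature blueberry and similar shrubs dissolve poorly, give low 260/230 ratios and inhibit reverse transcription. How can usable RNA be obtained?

Switch to a CTAB extraction with lithium chloride precipitation. The brown colour is oxidised polyphenols and the viscosity is polysaccharide, both of which TRIzol handles poorly. Start from fresh or frozen leaf, the youngest available, because browned RNA rarely recovers.

Grind 100 mg in liquid nitrogen and, before it thaws, add 1 mL of buffer at 65 °C containing 2% CTAB, 2% PVP-40, 2 M NaCl, 100 mM Tris at pH 8 and 25 mM EDTA, with 2% mercaptoethanol freshly added in a fume hood. Incubate for 10 minutes, then extract twice with chloroform:isoamyl alcohol (24:1), avoiding the interface.

Add LiCl to 2 M, leave overnight at 4 °C and spin cold at 12,000 g or more for 20 minutes. Wash with 70% ethanol, dry briefly, dissolve and treat with DNase. Aim for a colourless solution with a 260/230 near 2. If it is still viscous, halve the tissue and add a silica column cleanup.

LiCl loses small RNAs, so if you need them, use isopropanol followed by a column that retains them. For many samples, the Spectrum Plant Total RNA kit is a convenient alternative.

Finally, reverse transcribe neat and tenfold diluted RNA. A qPCR shift well below 3.3 cycles reveals lingering inhibitors, and dilution alone may rescue existing extracts for PCR.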